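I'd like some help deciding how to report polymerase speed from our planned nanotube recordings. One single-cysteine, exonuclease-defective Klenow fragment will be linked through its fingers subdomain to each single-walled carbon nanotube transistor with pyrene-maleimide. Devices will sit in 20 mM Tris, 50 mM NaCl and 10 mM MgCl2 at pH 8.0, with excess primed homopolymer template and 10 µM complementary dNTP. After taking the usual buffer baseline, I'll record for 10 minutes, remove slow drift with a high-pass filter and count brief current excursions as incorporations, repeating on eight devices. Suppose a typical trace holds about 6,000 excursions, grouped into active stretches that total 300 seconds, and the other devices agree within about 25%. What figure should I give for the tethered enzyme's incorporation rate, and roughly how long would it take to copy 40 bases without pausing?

The arithmetic offers two figures. Dividing 6,000 excursions by the full 600 seconds gives 10 per second, while dividing by the 300 active seconds gives 20 per second. The first includes pauses and waits for template, so the second is the one relevant to uninterrupted copying, provided that excursions represent incorporations.

The nanotube is also exposed to everything else in the solution. Tris and salts can alter its conductance and charge noise, but the buffer baseline covers those. Single-stranded DNA and nucleotides, which that baseline lacks, can stack on the sidewall. Their adsorption should mainly produce an offset or drift, which the filter removes. To shift the answer beyond the device spread, they would have to contribute roughly 1,500 sharp events per trace, fairly consistently across eight devices. That is unlikely, and a recording with template and a noncomplementary dNTP would check it directly.

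The pyrene linker anchors the enzyme but also holds its moving fingers against a surface, which could slow closure. A large impairment is improbable, because 20 per second is within the usual range for Klenow fragment in solution, and the figure is being claimed for the tethered enzyme anyway.

Finally, the signal reports finger motion, so some closures might end without a bond forming. With complementary dNTP at 10 µM and ample magnesium, full closure should usually be productive, and one enzyme cannot appreciably deplete the substrate. One incorporation per excursion is therefore a reasonable working assumption.

The figure to report is about 20 nucleotides per second during active periods, inferred from closure events, with roughly 25% variation between devices. The 50% active fraction and overall average of 10 per second should accompany it. Copying 40 bases without pausing would take about 2 seconds.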